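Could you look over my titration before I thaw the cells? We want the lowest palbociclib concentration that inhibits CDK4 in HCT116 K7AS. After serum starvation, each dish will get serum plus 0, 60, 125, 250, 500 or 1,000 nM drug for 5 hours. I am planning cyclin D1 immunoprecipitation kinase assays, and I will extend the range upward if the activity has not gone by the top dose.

Please don't escalate on that activity, because it can survive an effective dose. At 250 nM in these cells, kinase activity and CDK4 T172 phosphorylation persist with cyclin D1 yet drop in p21 pull-downs, a repeatable though purely qualitative finding.

Run both pull-downs at each concentration and record them separately. Blot the same lysates for pRb phospho-T826, including a starved sample to verify that serum raises it. Expect a drop around 250 nM, but that figure is anecdotal, so let your titration decide. Choose the lowest dose that clearly suppresses phospho-pRb relative to vehicle.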